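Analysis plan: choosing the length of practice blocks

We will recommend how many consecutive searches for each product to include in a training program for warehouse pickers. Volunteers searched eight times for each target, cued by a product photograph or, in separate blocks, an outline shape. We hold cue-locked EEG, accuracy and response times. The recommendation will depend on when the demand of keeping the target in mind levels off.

The decision hinges on identifying the late component correctly. With shapes, the late positive component (LPC) normally declines with repetition. Photographs can instead elicit a negative slow wave whose decline raises voltage. Scoring both as an LPC would make product practice appear increasingly taxing and could lead us to cut it short.

1. We will reference to averaged mastoids and baseline to the 200 ms before the cue. Target sides will be pooled. Stimulus types will stay apart, since their trends could cancel.

2. Before testing, we will collapse over repetitions, plot Fz, Cz and Pz individually, and map 475–700 ms. A centroparietal positivity will be treated as an LPC, and a sustained frontocentral negativity as a slow wave. Location matters because polarity varies with the reference.

3. For photographs, we will calculate signed mean Cz voltage over 475–700 ms per participant and repetition. Positive peaks would misrepresent a negativity, and rectification discards its sign. Shapes will retain conventional LPC scoring.

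4. We will separately measure the novelty-related N2 (200–250 ms, Cz) and familiarity-related N400 (350–450 ms, sites from the collapsed map).

5. Repetition will enter a Greenhouse–Geisser-corrected ANOVA. Presentations one and two will remain distinct, with later ones pooled only if trials are scarce. A positive later-minus-first difference will indicate a diminished slow wave. If its map and repetition pattern mirror the N400's, we will flag possible lingering familiarity.

6. Any plateau will be checked against performance and contralateral delay activity, which should shrink for both cue types. This is contralateral minus ipsilateral voltage at PO7/8 and P7/8 over 300–1000 ms, before search onset. We exclude 200–300 ms because the N2pc grows after an object's first appearance. The frontal P170 may show no repetition effect and will not serve to confirm long-term storage.

Support for the slow-wave interpretation is limited, its cause is uncertain, and it may not hold for a few constantly reused photographs. It is not an established pure measure of load, so we will recommend a block length only where the checks in step 6 agree.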